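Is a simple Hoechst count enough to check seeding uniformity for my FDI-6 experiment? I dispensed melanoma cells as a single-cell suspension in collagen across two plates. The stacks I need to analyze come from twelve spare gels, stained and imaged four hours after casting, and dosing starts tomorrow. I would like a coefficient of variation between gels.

Your gels were imaged before any drug was added, so yes, counting nuclei is suitable. FDI-6 exposure can fragment nuclei or leave cells with no visible Hoechst signal, and in that situation you need a whole-cell stain to define the objects. Freshly seeded, untreated cells have had no such exposure, and one nucleus per cell is a reasonable approximation.

Use your normal nuclear pipeline. Correct the background, threshold in 3D so that a nucleus spanning several slices is counted once, and separate neighbors with a watershed. Apply the same debris cutoff and border rule throughout, then glance at a few overlays to confirm the outlines.

Sample matching depths and positions in each gel, because cells can settle while collagen sets. Divide each gel's count by its imaged volume. Your coefficient of variation is 100 times the standard deviation of those twelve densities divided by their mean. Plotting density against dispensing order will also show whether the suspension settled as you worked. The stacks you already have are sufficient.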